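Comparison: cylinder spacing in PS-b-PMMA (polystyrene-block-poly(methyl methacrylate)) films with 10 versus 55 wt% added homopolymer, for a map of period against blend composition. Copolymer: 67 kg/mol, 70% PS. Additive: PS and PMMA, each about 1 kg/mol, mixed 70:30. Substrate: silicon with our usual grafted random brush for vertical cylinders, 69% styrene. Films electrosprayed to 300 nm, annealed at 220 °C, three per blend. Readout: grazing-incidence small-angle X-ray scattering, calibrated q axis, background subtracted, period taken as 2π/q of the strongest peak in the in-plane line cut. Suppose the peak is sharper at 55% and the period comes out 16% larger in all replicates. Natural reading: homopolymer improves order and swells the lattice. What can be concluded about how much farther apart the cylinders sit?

With a calibrated q axis and three agreeing films, I accept that the peak moves. I still need to connect that movement to the distance between cylinders.

The homopolymer is meant to swell the domains, but at 1 kg/mol the chains are only about ten units long. They should penetrate the blocks and spread across the interfaces, rather like a solvent. That weakens segregation and increases the area per junction, so the spacing could stay level or even shrink. Some might also evaporate at 220 °C. I therefore can't assume swelling from the loading.

Short chains also gather at surfaces and can enter the brush. A 69% styrene brush that normally gives vertical cylinders need not be neutral with 55% additive, and in a 300 nm film its control over orientation is already limited. The cylinders could lie down.

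Would that change my readout? For vertical hexagonal cylinders with center spacing a, the first in-plane peak is at q = 4π/(√3a), so 2π/q gives the row spacing, 0.866a. For cylinders lying in close-packed layers parallel to the substrate, the off-axis first-order spots sit 30° out of the plane, with an in-plane component of 2π/a. If my cut catches those spots or their vertical tails, it returns a itself. The ratio is 2/√3, or 1.155.

That is essentially my 16%, with no change in spacing at all. Replicates would reproduce a reorientation just as faithfully as swelling. The sharper peak doesn't settle it either, since widths from differently oriented lattices aren't comparable measures of order.

Real swelling remains possible, but the numerical match makes me suspect reorientation at nearly constant spacing. I can't conclude from this cut that the cylinders sit any farther apart. Before adding either point to the map, I'll index the existing two-dimensional patterns, allowing for refraction, to establish each blend's lattice and orientation, and compare the center-to-center distances calculated from those.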